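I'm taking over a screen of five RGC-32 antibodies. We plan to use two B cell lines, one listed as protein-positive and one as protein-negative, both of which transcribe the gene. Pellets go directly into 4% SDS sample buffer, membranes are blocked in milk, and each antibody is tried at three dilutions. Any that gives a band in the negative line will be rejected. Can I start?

Everything hangs on a blank that is defined by not having seen anything in it. If the customary preparation delivers only part of what is there, such a blank can contain real target, and a more sensitive detector will be blamed for finding it. My negative line has the mRNA, so it may make a little protein. The best antibody could pick up that trace and be thrown out as nonspecific.

RGC-32 is known to be underreported by direct SDS lysis of B cells. With 300 mM NaCl present, supposed negatives can show weak expression and positives get stronger. Perhaps salt releases ionically bound protein, but I can't assume that mechanism.

I need to qualify the negative line first. I'll replace 0.6 mL of water with 5 M NaCl in 10 mL of buffer, process equal pellets of both lines identically with and without salt, and run them side by side. If a band reproducibly emerges and knockdown diminishes it, I'll relabel that line as a low expresser, run the screen in salted buffer, and judge each antibody's specificity by knockdown.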